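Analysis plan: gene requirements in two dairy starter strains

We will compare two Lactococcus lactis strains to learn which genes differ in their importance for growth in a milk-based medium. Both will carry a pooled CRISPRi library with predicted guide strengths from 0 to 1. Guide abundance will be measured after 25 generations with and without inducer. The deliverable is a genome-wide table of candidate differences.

**Rationale.** The area between fitness curves suits genes that respond gradually to guide strength. In M. tuberculosis, however, some genes already very sensitive in one strain and more so in the other show no dose response and can escape that score. We will therefore add a zero-strength comparison, although its yield in Lactococcus cannot be assumed.

**Model.** Log2 fold change will be fitted per gene and strain by Bayesian regression to f(s) = B/(1 + exp(−H(s − M))), where s is strength and B, H and M are plateau, steepness and midpoint. Flat, strongly depleted genes will be retained. Negative M will be allowed, and f(0), representing a theoretical weakest targeting guide, will be estimated freely.

**Scores.** Every gene will receive an area and a between-strain difference in f(0). A 95% posterior interval excluding zero for either will suffice for a call.

**Verification.** Because poor fits can destabilise intercepts, genes called by f(0) alone will have their raw weak guides examined. Strain gaps consistently wider than those of comparably depleted guides from uncalled genes will count as support.

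**Reporting.** The table will contain the union of both candidate lists and each call's source.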